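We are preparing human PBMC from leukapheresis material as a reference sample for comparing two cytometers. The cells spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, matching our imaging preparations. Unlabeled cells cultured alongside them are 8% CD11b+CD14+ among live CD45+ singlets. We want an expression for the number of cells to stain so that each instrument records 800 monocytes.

A monocyte event arises only when a cell leaves the flask, survives staining and displays enough CD14 to enter the gate. Overnight emulsion labeling may increase adherence or internalize CD14. Neither mechanism is established, but neither would have to lower viability.

Let b be the unlabeled fraction and r the labeled-to-unlabeled frequency ratio. Then N live events contain about N × b × r monocytes, so a target T requires N = T / (b × r).

Using the baseline alone sets r to 1. Expect instead about 0.06–0.12, and use 0.05 for planning. Here, N = 800 / (0.08 × 0.05) = 200,000.

With viability v and a fraction s surviving staining and gating, you must stain N / (v × s) cells. Assuming 0.8 and 0.5 gives 500,000 per instrument.

The evidence for r is thin. Pilot paired cultures from several donors, then set r slightly below your lowest ratio. Compare absolute monocyte yields too, because increasing N cannot make the recovered cells representative of any left behind.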